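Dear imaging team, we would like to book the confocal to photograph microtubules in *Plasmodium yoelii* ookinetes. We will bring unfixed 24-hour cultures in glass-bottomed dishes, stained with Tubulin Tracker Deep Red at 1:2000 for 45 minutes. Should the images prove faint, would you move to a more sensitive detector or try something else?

Thank you for the details. Your preparation leaves the label to find its own way into whole cells, and when little enters, even an abundant structure looks sparse. Protein purification offers a comparison: lysozyme probably misses part of the wall in intact bacteria, and can do better once they have been lysed.

Your arrays could be similarly out of reach, in which case a better detector would still make them look deficient. In *P. berghei*, zygotes take up this dye at 4 hours, whereas intact ookinetes at 24 hours can give next to nothing. Other groups' experience varies, and your species needs its own check.

Please bring two dishes, one prepared as planned and one with cells given 250 µg/mL lysophosphatidylcholine for 2 minutes and washed before staining. We will image them at identical settings, looking for peripheral signal gained after treatment. Expect it in only a proportion of cells. If very few respond, vary the concentration and exposure, keeping the gentlest combination that labels ookinetes without distorting them.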